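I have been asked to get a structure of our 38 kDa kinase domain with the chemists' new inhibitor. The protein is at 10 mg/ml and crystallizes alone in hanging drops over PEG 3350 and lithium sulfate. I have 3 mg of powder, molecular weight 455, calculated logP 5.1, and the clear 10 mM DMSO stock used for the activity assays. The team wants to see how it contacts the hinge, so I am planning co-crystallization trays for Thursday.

My first instinct is to use the assay stock, but what matters is whether this greasy compound stays dissolved in the drop. Diluted DMSO has little solvent power, and nearly millimolar inhibitor in PEG and salt could precipitate enough to stop crystal growth.

So I will make a second stock in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 (all by volume) and 5 mM Tris-HCl pH 8.0. The surfactant probably holds the compound in micelles after dilution. For 10 mM, I need 100,000/455, or 220 µl, per milligram of powder. Adding 0.2 µl to 1 µl protein plus 1 µl reservoir gives about 0.9 mM.

The recipe has little evidence behind it, so I will set both stocks side by side. Each gets protein-free drops to reveal insoluble inhibitor and inhibitor-free drops to reveal unhappy protein. If DMSO delivers the complex, I will keep it. If it precipitates heavily, I will change solvent before cutting the dose, which could cost occupancy. Either way, I need an omit map before claiming binding.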